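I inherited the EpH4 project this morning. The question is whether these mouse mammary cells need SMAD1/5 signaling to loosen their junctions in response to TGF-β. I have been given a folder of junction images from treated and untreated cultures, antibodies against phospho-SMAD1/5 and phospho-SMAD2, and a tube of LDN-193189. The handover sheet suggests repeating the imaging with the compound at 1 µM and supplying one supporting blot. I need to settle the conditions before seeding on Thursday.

TGF-β-induced SMAD1/5 phosphorylation is more sensitive to TGFBR1 inhibition than SMAD2 phosphorylation is. I need that difference, because LDN-193189 at a dose that silences BMP4 leaves part of the TGF-β signal standing. If the junctions still loosened, I couldn't tell whether the surviving signal was responsible.

So my key condition will be 1 µM LDN-193189 plus SB-431542, trying 0.125 and 0.25 µM first. I also want unstimulated cells, TGF-β with vehicle, single drugs, and 10 µM SB-431542 to block both arms. A BMP4 pair, with and without LDN-193189, will test the inherited tube.

I'll locate the peak, probably near an hour, and compute (inhibited − unstimulated) / (TGF-β alone − unstimulated) from normalized bands. I want the lowest dose giving about zero for phospho-SMAD1/5 and about one for phospho-SMAD2. Losing Junb induction would tell me to back off.

LDN-193189 alone might preserve the junctions, since partial inhibition suffices for some phenotypes, but that wouldn't prove phosphorylation was gone. Eventually I'd like confirmation from a Smad1/Smad5 double deletion.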